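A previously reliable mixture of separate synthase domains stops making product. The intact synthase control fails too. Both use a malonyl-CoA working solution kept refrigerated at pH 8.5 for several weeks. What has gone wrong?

Your malonyl-CoA has most likely hydrolysed, since its thioester does not survive weeks at pH 8.5, even refrigerated. The released CoA can also inhibit the synthase.

1. Dissolve fresh solid at about 10 mM in water or dilute buffer at pH 4 to 5, and freeze single-use aliquots at −80 °C.
2. Test the intact synthase with old and fresh solutions side by side. Recovery with fresh material confirms the cause, and you can return to the domain mixture.
3. If both fail, replace the other shared reagents, starting with NADPH if used, then the starter substrate, reductant and buffer.

Don't rely on A260 to check the old solution, because free CoA absorbs there too. HPLC will show how much malonyl-CoA remains.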